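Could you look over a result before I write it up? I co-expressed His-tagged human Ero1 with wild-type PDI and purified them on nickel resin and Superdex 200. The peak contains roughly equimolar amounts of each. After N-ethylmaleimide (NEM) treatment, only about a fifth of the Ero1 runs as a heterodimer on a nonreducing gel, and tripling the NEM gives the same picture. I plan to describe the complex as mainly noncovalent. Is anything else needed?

Hold that conclusion, because your fifth is only a lower bound. PDI's resolving cysteine apparently stays hidden from NEM in the folded complex and attacks the intermolecular disulfide during denaturation. The gel can read severalfold low at every NEM dose, so your plateau offers no reassurance.

The decisive step is to purify the complex with PDI C400A. If Ero1 folds poorly, co-express another isomerase that does not co-purify. Incubate mutant and wild type side by side in 20 mM NEM for 10 minutes at room temperature, add nonreducing SDS buffer and heat at 95°C for 5 minutes. Using equally loaded reduced lanes, calculate 1 − (nonreduced Ero1 monomer ÷ reduced Ero1 monomer).

A large rise implicates Cys400, provided the heterodimer migrates where yours does now. Test the other active site separately, bearing in mind that it may trap a non-native species. Also mutate Ero1's suspected linking cysteine. If stable Ero1 then loses PDI, association probably requires the bond.

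Publish the stoichiometry and both gel values together, noting that C400A may overstate normal occupancy.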